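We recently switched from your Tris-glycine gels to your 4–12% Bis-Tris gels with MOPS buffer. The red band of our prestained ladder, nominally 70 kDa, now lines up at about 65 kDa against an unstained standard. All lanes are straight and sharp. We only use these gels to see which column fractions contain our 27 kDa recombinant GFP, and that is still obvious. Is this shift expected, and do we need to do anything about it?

Yes, this shift is expected, and you do not need to change anything. The dyes attached to prestained proteins affect their mobility differently depending on gel pH and running buffer, so a band rated at 70 kDa in Tris-glycine can run at about 65 kDa in Bis-Tris with MOPS.

Your lanes are sharp and the GFP is easy to identify, so carry on picking fractions as usual. When labelling gel images, use the ladder's Bis-Tris/MOPS values, or your unstained standard if you ever need a closer size estimate.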